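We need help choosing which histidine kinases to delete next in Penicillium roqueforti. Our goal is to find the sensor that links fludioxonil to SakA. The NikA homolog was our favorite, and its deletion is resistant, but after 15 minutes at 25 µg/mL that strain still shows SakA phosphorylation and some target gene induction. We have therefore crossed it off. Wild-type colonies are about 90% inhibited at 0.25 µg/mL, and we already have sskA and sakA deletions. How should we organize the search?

Put NikA back among your candidates before building any strains. You excluded it at 25/0.25 = 100 times the wild-type IC90, the concentration that inhibits growth by 90%. At that excess, fludioxonil can partly bypass a sensor that is required at lower doses. You could spend months searching for a gene you have already deleted.

1. Confirm the IC90, preferably in your assay broth, because colony measurements transfer only roughly to liquid.

2. Expose wild type and the nikA deletion to vehicle and 0.25, 2.5 and 25 µg/mL. Hold culture age, medium and timing constant. This is the experiment that decides your project.

3. Measure SakA phosphorylation and target transcripts. Refer each strain both to its own vehicle sample and to untreated wild type, so that a raised resting signal is not mistaken for induction.

4. Wherever the deletion looks flat, check that osmotic shock still activates its pathway.

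5. Make your decision at the lowest doses that clearly activate wild type. If the deletion is flat there, NikA is required over that range and you can cancel the search for a replacement. If it responds there too, other sensors deserve testing, and you should screen their deletions at those low doses.

6. If the response survives only at the top dose and you want to trace it, test your sskA and sakA deletions at 25 µg/mL. Loss of transcript induction in both would suggest that the extra input enters at or above SskA. The bypass mechanism is unknown, so it need not involve another histidine kinase.

7. Score growth separately, and do not use it to rank signaling candidates. A strain can lose induction and remain drug-sensitive.

The hundredfold figure is only a guide, and the evidence for it is narrow. Your own series will show where dependence holds in this mold, and it needs repeating if you alter the culture or exposure conditions.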